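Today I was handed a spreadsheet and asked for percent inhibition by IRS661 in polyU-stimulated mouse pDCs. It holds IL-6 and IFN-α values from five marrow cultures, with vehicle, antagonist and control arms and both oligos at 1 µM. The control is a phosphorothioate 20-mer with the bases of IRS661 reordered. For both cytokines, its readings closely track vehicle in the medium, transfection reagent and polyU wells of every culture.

I would worry if this were the conventional 15-mer, which can induce cytokines in mouse pDCs and inflate polyU-driven IL-6 while appearing harmless on stimulated IFN-α. Here, though, the control is an equimolar scramble that already behaves like vehicle on both readouts, with and without agonist. There is nothing to replace or repeat. I will subtract the unstimulated vehicle baseline, calculate 1 − (IRS661 response / control response) for each culture and cytokine, and report the means as percentages with confidence intervals.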